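How many things can one mutation break? Immunologists identify antibodies against a gap in HIV's sugar coat by restoring a missing sugar and seeing which antibodies stop working. Yet one such mutation also blocks antibodies against an adjacent site, so the gap is credited with responses that belong next door.

Similarly, acidic residues introduced to disable a protein's export signal can prevent sugar attachment nearby in cell-free translation, possibly by hindering the attaching enzyme. Both tools remove more than was ordered, which brings me to your project.

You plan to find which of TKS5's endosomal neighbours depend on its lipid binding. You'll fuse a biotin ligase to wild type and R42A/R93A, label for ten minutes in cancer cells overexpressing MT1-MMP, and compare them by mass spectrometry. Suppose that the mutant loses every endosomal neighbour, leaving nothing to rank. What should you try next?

I would question the mutant's selectivity, since anything lost through an unintended defect gets counted under the intended one. Lipid binding is your gap in the sugar coat, and MT1-MMP association is the site next door. Your mutant loses both and leaves endosomes, so the whole neighbourhood would falsely appear lipid-dependent.

Happily, these functions separate. R42A has no detectable lipid binding but keeps MT1-MMP association and most recruitment. R93A still binds lipids fairly well, yet loses partner and endosomes alike. Make both fusions, verify them by lipid strip, co-immunoprecipitation and imaging, and then rank your candidates by comparing R42A with wild type.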